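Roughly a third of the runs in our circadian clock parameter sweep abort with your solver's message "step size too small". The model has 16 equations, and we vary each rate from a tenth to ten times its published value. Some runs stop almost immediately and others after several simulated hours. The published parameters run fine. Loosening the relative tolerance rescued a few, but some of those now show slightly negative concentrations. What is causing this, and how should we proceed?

The likeliest cause is stiffness, since your sweep can shift the ratio of two rates a hundredfold. If you are using an explicit method such as RK45, switch to BDF or Radau. Restore the relative tolerance to about 1e-6 and set the absolute tolerance near a millionth of each variable's typical size, or lower for deep troughs. Discard the rescued runs, because loosening the tolerance only accepted larger errors.

Next, small negative values can break the equations: a negative concentration raised to a fractional Hill power gives NaN, and Michaelis-Menten degradation becomes singular at minus Km. Use max(x, 0) inside those rate laws, and check that every loss term vanishes when its species reaches zero.

Some sets may also grow without bound because synthesis exceeds saturable degradation. Stop those at a generous ceiling and label them unbounded, or add first-order loss if biologically justified.

To distinguish these, rerun twenty failures, both early and late, and inspect the last states and derivatives. Finite, positive states with very fast rates suggest stiffness, NaNs near zero implicate the rate laws, and huge values indicate runaway growth. For stubborn cases, rescale variables to order one and supply an analytic Jacobian.

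Then confirm that the published period is unchanged and repeat the whole sweep. Report remaining failures separately from arrhythmic runs, since dropping or merging them biases your robustness estimate.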